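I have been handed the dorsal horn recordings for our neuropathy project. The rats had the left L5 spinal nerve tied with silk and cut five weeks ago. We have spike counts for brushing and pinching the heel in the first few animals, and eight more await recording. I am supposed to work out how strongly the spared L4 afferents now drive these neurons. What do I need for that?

A tied, cut L5 can grow around its ligature, conducting from the sciatic nerve by two weeks and reaching the paw by three to four. So I must label our existing counts as possibly mixed input. An intact knot proves nothing; I should look ventrally for a new, perhaps translucent strand. In the remaining rats, I will record before and after cutting the stump and all regrowth at the original site, since cutting could itself change spinal excitability. Last, I will confirm that sciatic stimulation no longer activates L5 dorsal root filaments.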